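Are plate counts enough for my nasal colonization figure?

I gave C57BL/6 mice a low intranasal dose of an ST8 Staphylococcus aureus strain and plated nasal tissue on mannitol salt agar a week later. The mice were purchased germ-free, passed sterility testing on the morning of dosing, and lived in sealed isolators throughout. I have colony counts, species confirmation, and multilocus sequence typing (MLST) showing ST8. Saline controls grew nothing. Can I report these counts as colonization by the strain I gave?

Yes, you can. The thing to ask is whether any other S. aureus could plausibly have produced those colonies.

With conventional purchased mice, it could. They sometimes arrive carrying S. aureus, and the resident can be ST8 too, since MLST reads only seven conserved genes. Such animals may yield only their resident after dosing, making a failed inoculation look completely successful. That situation calls for screening every shipment and typing more finely, by spa sequencing or genome comparison.

Your mice, however, were verified germ-free at dosing and stayed in isolators. They had no resident to confuse with your strain, and the negative saline controls give no sign of contamination. Further typing would add little.

Calculate colony-forming units per nose as colonies multiplied by the dilution factor, multiplied by total homogenate volume divided by plated volume. Plot each animal, mark the detection limit, and give the proportion positive. Put the sterility testing and housing in your methods, and describe the result as colonization of previously germ-free mice by your strain.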